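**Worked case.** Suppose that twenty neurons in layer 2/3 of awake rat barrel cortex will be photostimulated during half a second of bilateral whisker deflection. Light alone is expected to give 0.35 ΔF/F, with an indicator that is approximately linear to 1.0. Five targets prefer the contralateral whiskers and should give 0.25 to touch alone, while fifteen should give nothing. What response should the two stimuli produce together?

Indicator saturation can be dismissed, since even the full sum of 0.60 lies within the linear range.

The difficulty is that one answer is requested for two populations. If a manipulation affects one and spares the other, their average describes neither. In a rubber-hand illusion with the real hand visible, a wrong-sided dummy weakens ownership but largely spares the feeling of touch on both hands. Averaging those ratings makes a distinct effect look faint.

Suppose similarly that only the fifteen silent cells lose 0.10. The ensemble then loses 0.075, and applying that figure throughout would invent suppression in the five driven cells while understating it elsewhere.

Arithmetic cannot identify the spared class. In mice, however, well-driven cells respond at about the linear sum, and a shortfall near 0.1 ΔF/F falls on untuned and oppositely tuned cells, for unknown reasons. The provisional prediction is therefore 0.60 for the five and 0.25 for the fifteen, which is less than light alone would give.

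Rats may differ. Assign classes using independent trials, and run a pilot that interleaves blanks with light alone (P), touch alone (S) and both (C). Calculate P + S − C by class and session. If the mouse pattern carries over, it should be near zero only for the driven cells.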